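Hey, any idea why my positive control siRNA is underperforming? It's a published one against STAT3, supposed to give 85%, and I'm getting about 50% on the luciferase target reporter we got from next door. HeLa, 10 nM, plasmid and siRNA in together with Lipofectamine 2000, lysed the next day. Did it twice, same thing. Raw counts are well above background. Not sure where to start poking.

I'd suspect timing first, as the next day can be too early for full knockdown. In order, I'd try these:

1. Read at 48 hours, or give the siRNA a day's head start.
2. Cut the reporter to 10–20 ng per 96-well, topping up with carrier DNA, since excess target can swamp silencing. Normalise to a co-transfected second luciferase.
3. Ask next door for the map and check for an exact target match, including species. Do this today, as it's free.
4. Try a fresh siRNA aliquot at 10 and 30 nM, and check what dose the paper used.

One plate can cover timing and doses. Include an anti-luciferase siRNA, because if that also underperforms, the problem is delivery or assay conditions. If only STAT3 stays weak, check endogenous STAT3 by qPCR. Good knockdown there points to the reporter. In that case, if the insert is kilobases long, try about 500 bp around the site. Long inserts can understate knockdown in GFP reporters, though that may not hold for luciferase.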